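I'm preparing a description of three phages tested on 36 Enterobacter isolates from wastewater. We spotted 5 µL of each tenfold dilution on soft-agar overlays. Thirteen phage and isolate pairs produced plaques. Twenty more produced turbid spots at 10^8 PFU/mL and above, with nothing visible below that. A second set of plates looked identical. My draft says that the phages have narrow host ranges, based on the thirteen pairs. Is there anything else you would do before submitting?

I would test the twenty turbid pairs in broth, because some may belong in your host range. Turbid spots often reflect enzyme activity or killing without progeny, but they also occur when a phage replicates too slowly in agar to form plaques. More plates will not tell these apart.

Infect each isolate in exponential phase at a multiplicity of about 0.1 and sample immediately. Shake for 24 hours at its usual growth temperature and sample again. Remove the bacteria and titrate both samples on that phage's propagation strain. Include a cell-free phage control, a propagation-strain culture as a positive control, and uninfected isolates to detect resident phages.

Work out log10(final titre / starting titre) from at least two independent experiments with duplicates. Count reproducible increases beyond titration error and any cell-free change, repeating close calls. Describe these as "amplified in broth without forming plaques" and the rest as "no amplification detected under these conditions".

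If you must submit now, state that host status is undetermined for those twenty pairs, and qualify the word "narrow".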